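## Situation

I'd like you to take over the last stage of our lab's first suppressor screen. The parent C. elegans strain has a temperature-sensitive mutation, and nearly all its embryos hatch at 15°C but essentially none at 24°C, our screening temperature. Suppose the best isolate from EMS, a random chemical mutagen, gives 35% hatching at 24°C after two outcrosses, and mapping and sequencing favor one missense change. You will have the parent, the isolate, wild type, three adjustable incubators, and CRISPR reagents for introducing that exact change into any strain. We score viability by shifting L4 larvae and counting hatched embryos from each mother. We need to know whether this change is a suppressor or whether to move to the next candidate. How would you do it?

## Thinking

The direct test is to put the change into the unmutagenized parent, so I would start by working out what each outcome could tell us. Hatching near 35% at 24°C would settle it. The difficulty is what zero would mean.

Counting is not the limitation, since ten mothers give around a thousand embryos, enough to detect 1% hatching. Maternal contribution could delay rescue, but established homozygous lines remove that concern, and independent edits guard against a stray CRISPR lesion.

The isolate's background is harder to dismiss. EMS typically leaves a few hundred variants, and two outcrosses retain roughly a quarter of the unlinked ones, plus most close neighbors. Choosing survivors at each round also retains anything that helps. The 35% could therefore come from your candidate together with a modifier.

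That matters because hatching behaves like a threshold, and we do not know how far below it the parent sits at 24°C. Suppose embryos need about 30 units of activity and the parent has 10. A change that doubles this gives almost no hatching, yet a small additional boost to 28 could give a third. We would then discard the main suppressor. At a temperature where the parent is just failing, the same doubling would be unmistakable. These numbers are illustrative, and the single change may well suffice, but your incubators make the risk cheap to cover.

While making two independent homozygous edited lines in the parent, I would find the temperature at which the parent hatches about 10 to 30%. I would then shift L4s from both lines, the parent, the isolate and wild type to that temperature and to 24°C, keeping a set at 15°C. I would score about twelve mothers per group on three occasions, treating mothers as the replicates.

Rescue matching the isolate at 24°C means the change explains the suppression. Reproducible rescue that is weaker, or confined to the intermediate temperature, means it is a suppressor that probably has help. I would move to the next candidate only if both lines match the parent at both temperatures.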